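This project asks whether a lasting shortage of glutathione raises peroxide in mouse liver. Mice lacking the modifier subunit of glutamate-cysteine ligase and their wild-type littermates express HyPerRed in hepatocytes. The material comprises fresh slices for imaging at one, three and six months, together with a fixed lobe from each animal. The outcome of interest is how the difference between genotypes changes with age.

An age will enter the fluorescence analysis only if both genotypes exceed sensorless background and brighten with added peroxide. Dark samples will be tallied by genotype as unmeasurable. We require this because chronic redox disruption may extinguish a reporter faster than ageing does, making stressed liver appear low in peroxide even beside littermates. Evidence for such loss is sparse, so these challenges will establish whether it occurs here.

At three and six months, fixed lobes will also be stained for 4-hydroxynonenal, which we will interpret as lipid damage rather than peroxide concentration.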